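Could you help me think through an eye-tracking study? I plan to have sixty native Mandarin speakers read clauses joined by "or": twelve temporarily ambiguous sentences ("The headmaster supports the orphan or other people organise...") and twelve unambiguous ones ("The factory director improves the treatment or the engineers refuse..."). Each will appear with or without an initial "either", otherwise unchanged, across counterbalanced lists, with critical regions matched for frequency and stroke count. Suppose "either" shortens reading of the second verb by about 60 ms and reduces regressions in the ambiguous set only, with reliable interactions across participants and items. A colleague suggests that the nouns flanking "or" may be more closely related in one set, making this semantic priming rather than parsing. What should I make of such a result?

The colleague's suggestion can be tested by following a reader through the sentence. After "supports the orphan or", the reader meets "other people", which fits as a second object. A few hundred milliseconds later, "organise" demands a subject, forcing revision, longer fixations and looks back. In the control, "improves the engineers" is a poor fit in context, so the noun is likely to be treated as a new subject before "refuse" arrives. An initial "either" signals that a second clause is coming, sparing the reader a revision that only the ambiguous set would require at the verb.

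Priming could well differ between the sets, since nouns that conjoin naturally are often related. However, the reader sees the same nouns, at the same separation, with and without "either". Their priming benefit therefore cancels within each item. To explain the interaction, "either" would have to alter priming by roughly 60 ms in one set alone, at the verb beyond the primed noun, and also change regressions. Priming in sentence reading is usually modest, roughly a few tens of milliseconds at most, and strongest on the related word itself. Relatedness might instead make the conjoined-object reading more tempting, but that is an influence on parsing.

A second concern is whether the reader is still undecided on reaching the verb. Any early revision, perhaps helped by preview, would move difficulty onto the preceding noun. That would tend to shrink the verb effect, and the supposed result shows that plenty remains there.

The result should be read as evidence that "either" guides parsing towards clause coordination and reduces the garden-path cost. Simple semantic priming does not account for it, and the design can stand. Whether readers avoid the wrong analysis entirely or recover more easily remains a finer question, with first-pass effects favouring early guidance.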